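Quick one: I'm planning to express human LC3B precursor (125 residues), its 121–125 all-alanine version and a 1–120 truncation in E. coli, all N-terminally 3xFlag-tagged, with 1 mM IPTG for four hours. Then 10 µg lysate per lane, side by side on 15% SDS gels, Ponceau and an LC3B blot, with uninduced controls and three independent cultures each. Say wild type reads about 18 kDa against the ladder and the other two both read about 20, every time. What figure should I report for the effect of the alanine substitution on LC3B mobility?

Your blot reports how far an SDS-coated protein travels, which depends on detergent binding, charge and shape as well as mass. Replacing the terminal MKLSV with five alanines removes only about 0.2 kDa, and deleting it removes about 0.6 kDa. If the tail had no special effect, all three proteins would nearly comigrate, with the variants marginally ahead. Instead, both lighter proteins run behind wild type, which points to the native tail speeding migration.

Could the tag produce that difference? The acidic 3xFlag can certainly shift apparent size, but it is identical in all three constructs and sits at the opposite end of a denatured chain. To create the gap, it would have to interact selectively with one five-residue tail in SDS, strongly enough to change apparent size by about a tenth. That is unlikely. It may affect the absolute readings and the exact size of the gap, so just name the constructs when you report it.

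Could the faster band be something else? The uninduced lanes address bacterial cross-reactivity, and E. coli has neither Atg4 nor the LC3 lipidation machinery. A bacterial protease would have to remove roughly 20 residues from nearly all the wild type while sparing both variants in every culture. That is a poor explanation for a consistent band with no slower parent above it.

I would report that the alanine substitution slows 3xFlag-LC3B by about 2 kDa in apparent molecular mass, from about 18 to about 20 kDa on 15% SDS gels, so that it comigrates with the 1–120 form. Describe this as a mobility shift, since the calculated mass falls by about 0.2 kDa. Within the gel's resolution, the substitution abolishes the faster migration conferred by residues 121–125.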